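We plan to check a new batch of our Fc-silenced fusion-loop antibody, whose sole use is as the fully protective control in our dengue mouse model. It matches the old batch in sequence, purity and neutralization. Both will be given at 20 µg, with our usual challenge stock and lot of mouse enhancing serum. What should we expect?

You'll be measuring protection against just one set of competing antibodies, and such results needn't carry over to another set. Mouse serum can reject dengue treatments that protect against human serum, probably because the repertoires differ. Anyone eliminating clinical candidates therefore needs human sera.

Your question, though, is whether one batch can replace another in this very model. The serum may well influence how protective the antibody looks, but it does so equally for both batches, and it is the serum that the control has to work against. Expect both to protect fully. Run them side by side with your usual nonbinding group, and accept the new batch if it matches.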